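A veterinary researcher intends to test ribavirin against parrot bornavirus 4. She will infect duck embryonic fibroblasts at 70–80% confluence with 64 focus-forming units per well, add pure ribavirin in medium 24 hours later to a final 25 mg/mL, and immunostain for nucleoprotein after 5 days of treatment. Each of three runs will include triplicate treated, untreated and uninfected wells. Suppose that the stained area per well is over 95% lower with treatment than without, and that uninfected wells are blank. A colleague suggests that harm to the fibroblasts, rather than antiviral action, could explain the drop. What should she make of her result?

Let's convert the dose before we interpret the staining. Ribavirin has a molecular weight of about 244, so 25 mg/mL is roughly 100 mM. Antiviral concentrations in culture are usually in the tens to hundreds of micromolar, putting us roughly a thousandfold higher. Using pure drug removes any concern about capsule fillers, but leaves the ribavirin itself.

What happens to a fibroblast at that concentration? Ribavirin inhibits IMP dehydrogenase and depletes GTP, which the cell needs for its own growth and RNA synthesis. It commonly slows cell division well below 1 mM. We are also adding roughly 100 mOsm to a medium of about 300, and keeping the cells there for five days. We should expect severe metabolic suppression and probably substantial death and detachment.

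Could that account for a drop of over 95%? It could. We start with only 64 focus-forming units, and bornavirus builds its stained area by spreading among living cells and persisting as they divide. Cells that have stalled or detached will leave very little nucleoprotein staining, whether or not the drug acts selectively on the virus. The blank uninfected wells establish that the stain is specific, but healthy uninfected cells and bare plastic both look blank. Ribavirin may well inhibit this virus at lower doses, yet we would expect this result either way.

So her colleague's explanation is likely, and she cannot claim antiviral activity from this result. She should first check whether 25 µg/mL was intended. Then she should run a dilution series, roughly 1 to 100 µg/mL, with drug-treated uninfected wells assessed for viability over the same five days and nuclear counts in the stained wells. A fall in infection at concentrations that preserve a healthy monolayer would support real antiviral action.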